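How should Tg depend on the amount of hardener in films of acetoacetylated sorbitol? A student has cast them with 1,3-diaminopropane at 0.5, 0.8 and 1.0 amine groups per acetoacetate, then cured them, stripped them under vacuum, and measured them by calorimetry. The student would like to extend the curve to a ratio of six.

Below stoichiometry, added diamine mostly builds bridges, raising Tg. Above it, sites become scarce, so many molecules attach only once. With long diamines, stripping turns these into bridges, producing a plateau.

However, a free end attacking its own enamine closes a ring of n + 3 atoms, where n counts spacer atoms. Here that gives a favorable six-membered aminal, which apparently outlasts stripping. Each ring wastes a site while retaining nitrogen, so Tg should fall even with stoichiometric nitrogen content.

Since this mechanism remains unproven, measure closely between 1 and 2.5, and at six, and check swelling.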